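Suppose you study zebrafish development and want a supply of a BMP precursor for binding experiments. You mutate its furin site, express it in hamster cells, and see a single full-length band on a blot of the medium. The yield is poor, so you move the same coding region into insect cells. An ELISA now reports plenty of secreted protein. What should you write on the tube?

You cannot write "precursor" yet. Changing hosts changes the proteases, and your ELISA may count cleaved protein too. Human GDF15 offers a warning: its R193A mutant resists processing in SW480 yet yields mature-sized protein in Caco-2. How often other proteins do this is unknown.

So scan your entire precursor for backup motifs, two arginines separated by two residues. Blot reduced medium from both hosts carrying empty vector, wild type or mutant, using a mature-domain antibody. Calculate mature signal over mature plus precursor. Unless the mutant's fraction is negligible, switch host or construct.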